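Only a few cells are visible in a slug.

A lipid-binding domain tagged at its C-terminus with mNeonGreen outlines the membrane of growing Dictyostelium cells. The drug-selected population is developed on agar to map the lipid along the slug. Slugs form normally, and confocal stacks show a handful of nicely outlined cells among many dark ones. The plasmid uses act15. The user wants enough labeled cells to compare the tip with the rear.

Likely cause: The fusion leaves mNeonGreen's C-terminus exposed. Such reporters can go largely dark during development, possibly through degradation. A few correctly labeled cells do not validate the construct. Switching to coaA evens out expression but will not restore this signal.

Remedy: Change the fusion. If the domain accepts an N-terminal tag, encode mNeonGreen first, followed by a linker, the domain and a stop codon. If the tag has to remain last, substitute Achilles, using 488 nm excitation and a GFP emission filter.

Verification: Findings differ among laboratories, and rescue by reordering is known only for Lifeact, so test both orientations beside an Achilles fusion. Hold vector, promoter and acquisition settings constant. Collect background-subtracted intensities from growing cells and from the front and back of roughly ten undiluted slugs each.

Retention = median slug intensity / median growing-cell intensity.

A value well under that of Achilles points to the fluorophore or its placement. Before mapping the lipid, exclude aggregates and verify localization with an independent marker.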